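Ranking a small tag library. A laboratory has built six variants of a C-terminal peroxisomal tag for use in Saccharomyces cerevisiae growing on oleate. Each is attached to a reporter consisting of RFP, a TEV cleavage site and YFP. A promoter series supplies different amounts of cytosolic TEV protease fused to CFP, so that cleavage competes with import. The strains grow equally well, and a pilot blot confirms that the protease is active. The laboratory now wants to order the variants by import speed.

The customary approach is to quantify intact reporter by blotting, but this assumes that cleavage ends at import. Peroxisomes admit folded complexes, so bound protease probably enters and continues cutting, flattening differences between tags. Entry has not been shown directly, although finding much less intact reporter than peroxisomal RFP would support it.

Location preserves the order of events, since only RFP imported before cleavage reaches the organelle. Acquire unsaturated live confocal images at 100× with constant settings. Identify peroxisomes by YFP, subtract background, and calculate B, the ratio of mean peroxisomal to mean cytosolic RFP brightness.

Convert this to an approximate imported fraction with f = Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume. Oleate increases peroxisome abundance, so replace the usual 0.0085 with mean peroxisome volume multiplied by number per unit cell volume.

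Verify that RFP is punctate without protease and diffuse without a tag. Finally, compare variants at one CFP-matched protease level that leaves RFP measurable in both compartments. Higher f indicates faster import.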